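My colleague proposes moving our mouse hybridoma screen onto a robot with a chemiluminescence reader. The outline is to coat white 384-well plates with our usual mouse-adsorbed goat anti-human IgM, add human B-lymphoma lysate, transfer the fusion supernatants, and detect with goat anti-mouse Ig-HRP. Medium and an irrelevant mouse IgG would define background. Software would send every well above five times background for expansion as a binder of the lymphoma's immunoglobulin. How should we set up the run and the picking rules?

The picking rule needs to change before this runs. With this capture serum, lysate and detector, IgM-secreting clones read positive regardless of specificity, even when the reagents are adsorbed. Reading light in smaller wells leaves that sandwich unchanged. Neither proposed control contains mouse IgM, so the plate statistics could look excellent while the robot collects false hits.

**Add the missing control first.** Run a pilot with irrelevant mouse IgM beside the irrelevant IgG, each at supernatant-like concentrations, through the full program with and without lysate. Signal from the IgM means that the threshold cannot be trusted to identify binders.

**If it reads positive, add a companion plate.** Have the robot dispense each supernatant onto a second plate coated with F(ab')2 anti-human IgM, and develop that plate with protein G-HRP. Simply swapping conjugates will fail, because protein G binds intact goat IgG. The companion assay detects neither the captured human IgM nor mouse IgM. It will therefore be dark for all IgM clones, true binders included, and the project should be planned around recovering IgG.

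**Retain the proposed plate.** Its anti-mouse Ig conjugate detects the various mouse subclasses better than protein G does. Set a separate background threshold for each assay.

**Rewrite the software rules.** A signal on either plate should put a culture on a holding list for isotyping and a repeat without lysate. Do not require both plates to be positive. A well seen only by anti-mouse Ig could hold IgM, but it could also hold an IgG that protein G reports poorly, and automatic rejection would lose it.

I recommend approving the run with these changes. Generate the final pick list from cultures that type as IgG and lose their signal when lysate is omitted, and send those for specificity testing.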